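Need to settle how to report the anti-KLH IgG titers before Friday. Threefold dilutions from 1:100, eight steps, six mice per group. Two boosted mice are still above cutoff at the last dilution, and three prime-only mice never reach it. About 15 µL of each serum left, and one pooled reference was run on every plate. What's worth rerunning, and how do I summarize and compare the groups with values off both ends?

Rerun just the two high boosted sera, with the pooled reference and one or two previously in-range sera to check agreement. Your series ended at 1:218,700, so start the high sera at 1:8,100 and run eight threefold steps in duplicate. Making a 1:100 intermediate from 3 µL leaves plenty. Keep the reference dilutions, development time and cutoff rule unchanged.

Report the three negatives as <100. Retesting from 1:25 is only worthwhile if weak versus absent seroconversion matters, and it needs naive serum at the same dilution because background rises.

Check that the reference titer agrees across plates, within about one dilution step. If so, report unadjusted titers. If a plate is further off, repeat it.

Plot every mouse on a log axis with the assay limits marked. Give responders out of six and the geometric mean titer, assigning negatives 50 and saying so. With half the prime-only group negative, its mean depends heavily on that choice, so list the three measurable titers too.

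Compare groups using an exact Mann-Whitney test that handles ties, with negatives tied lowest, and apply Holm correction for multiple comparisons. If the rerun can't happen by Friday, report the high pair as ≥218,700 and tie them highest. The rank test still works, but the boosted geometric mean becomes a lower bound.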